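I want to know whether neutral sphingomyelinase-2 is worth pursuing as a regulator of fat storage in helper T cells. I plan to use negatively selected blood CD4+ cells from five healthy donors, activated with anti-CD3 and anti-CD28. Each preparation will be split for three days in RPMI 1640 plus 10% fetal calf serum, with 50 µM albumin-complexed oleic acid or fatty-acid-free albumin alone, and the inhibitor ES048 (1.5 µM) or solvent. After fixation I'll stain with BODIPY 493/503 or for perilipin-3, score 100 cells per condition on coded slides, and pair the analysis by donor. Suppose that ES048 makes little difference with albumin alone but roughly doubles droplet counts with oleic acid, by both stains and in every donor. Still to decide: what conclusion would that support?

I picture a resting CD4+ cell, isolated without antibody bound to it, receiving CD3 and CD28 signals. Over hours it increases nutrient uptake, then enlarges, and by the third day it is probably dividing. Oleate arrives gradually from albumin and is burned, built into membranes or stored. At fixation, the cell should still be an active blast handling a modest lipid surplus.

Could it instead be dying, and making droplets because its mitochondria have stopped oxidising fat? Apoptosis can do that, but 50 µM albumin-bound oleate in 10% serum is a mild exposure, and an inhibitor toxic enough to generate droplets should also raise them with albumin alone. The toxicity would have to be specific to the combination and extensive. As a rough illustration, if an extra tenth of the cells were dying, each would need eleven times the usual droplet count to double the mean. That seems unlikely, and such cells would tend to look conspicuously shrunken. Annexin V staining of a spare aliquot would check it easily.

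I also wonder whether the cell experiences ES048 only as a loss of sphingomyelinase activity. Agreement between BODIPY and perilipin-3 persuades me that the droplets are real, but neither stain identifies the drug's target. An off-target action would have to account for most of the doubling to mislead me. Nothing here points to that at 1.5 µM, although a single compound cannot exclude it.

I would conclude that neutral sphingomyelinase-2 is worth pursuing. The result supports its activity restraining droplet accumulation in activated human helper T cells when extra fatty acid is available, with little effect under basal conditions. It leaves open whether this works through uptake, synthesis, breakdown or lipid use for growth. My next step would be to knock down or knock out SMPD3 and measure triglyceride alongside droplet counts.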